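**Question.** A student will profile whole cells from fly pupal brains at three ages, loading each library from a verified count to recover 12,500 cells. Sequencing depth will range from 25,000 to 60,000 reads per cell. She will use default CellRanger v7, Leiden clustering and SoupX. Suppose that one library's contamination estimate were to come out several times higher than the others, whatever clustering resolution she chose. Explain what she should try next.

**Model answer.** Changing the resolution regroups the observations without asking whether they all belong in the analysis. Their admission was automatic. If an admission rule lets blanks in among true samples, their background can be attributed to the whole collection, however it is divided.

Here the possible blanks are low-UMI barcodes, which CellRanger v7 can call in thousands beyond the expected recovery. Their inclusion can multiply SoupX's estimate, probably because their contents closely resemble the ambient pool. Accepting the figure could remove real transcripts at one age and create a false developmental dip. Entering a lower figure by hand would leave the doubtful barcodes in the data.

She should first compare that library's calls with 12,500 and draw a histogram of their log UMIs. An excess with a separate low peak justifies rerunning with `--force-cells=15000`. The low peak should become smaller without vanishing, since its presence shows that the cutoff lies beyond the good cells. If it vanishes, she should raise the cap.

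She should then remove the remaining low peak, provided that it has no distinctive markers. The threshold must come from this library's own trough, because UMI counts shift with depth and sample. Finally, she should recluster, rerun `autoEstCont` with the complete raw matrix, and confirm that nearby caps give similar estimates before using `adjustCounts`.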